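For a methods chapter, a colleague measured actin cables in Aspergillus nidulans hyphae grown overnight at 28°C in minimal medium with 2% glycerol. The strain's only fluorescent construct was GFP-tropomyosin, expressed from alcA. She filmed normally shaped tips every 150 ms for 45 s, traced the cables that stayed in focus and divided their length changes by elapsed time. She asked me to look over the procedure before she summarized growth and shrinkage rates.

Her procedure is sound, and she can use the movies she has. The combination of alcA and glycerol causes trouble when the protein being expressed is Lifeact. At that level Lifeact stabilizes cables, making them elongate about six times too slowly, and expression has to be lowered with 2% threonine plus 0.01% glucose. Her strain carries only GFP-tropomyosin, for which glycerol gives approximately native expression, so that source of slowing is absent.

She should keep her medium. Moving this marker into the threonine and glucose mixture would leave her without clear cables, while threonine alone would roughly halve their elongation rate.

Her frame interval and recording time also suit these events. She should now summarize elongation and shrinkage separately, add each cable's length just before disassembly, and state how many cables, hyphae and cultures contributed. Rates of about 0.4–0.6 µm/s and lengths of about 2–5 µm would be ordinary. The chapter should name the marker, carbon source and temperature, and no new imaging is needed.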